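Dear student,

What if a control were already halfway to being a knockout? Cells taken through gene-editing selection can, for reasons nobody knows, end up making little of the protein under study. Deleting it might then seem to change nothing. A baseline that partly shares the tested condition leaves less difference to find.

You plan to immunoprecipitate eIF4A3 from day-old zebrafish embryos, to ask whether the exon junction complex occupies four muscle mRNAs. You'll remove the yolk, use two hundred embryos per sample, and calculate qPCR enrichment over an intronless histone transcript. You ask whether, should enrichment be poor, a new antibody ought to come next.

Your histone transcript, like that control clone, may be closer to the test than you think. Human eIF4A3 and Casc3 crosslink to intronless messages, including histone ones. Should fish do likewise, a good antibody would recover both target and reference, and you might discard it for working. I only suspect this, since the species differs and labs don't all see such binding.

Replace the assumed negative with a measured background first. Take input, specific pull-down and equal-antibody IgG pull-down from one lysate, and compare each amplicon's percent input between the two pull-downs. If the histone RNA exceeds its IgG value, treat it as a possible weak binder. Then repeat after confirmed eIF4A3 depletion, which should lower real binding. Trust only a negative that is near IgG and stays unchanged.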